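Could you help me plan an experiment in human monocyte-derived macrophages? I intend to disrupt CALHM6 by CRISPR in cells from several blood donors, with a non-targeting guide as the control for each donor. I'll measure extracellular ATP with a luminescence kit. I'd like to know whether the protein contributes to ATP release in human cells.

Above all, pilot prolonged stimulation, because brief calcium removal, the CALHM1 trigger, misses mouse CALHM6's role. The following works in mouse marrow-derived macrophages but is unproven in human cells.

Incubate edited and control cells for three hours in calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156. Compare their ATP increases over wells given only ARL 67156, checking LDH for lysis. If they match, verify CALHM6 expression and spiked-ATP recovery before interpreting that. Commit the remaining donors once the pilot separates the groups.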